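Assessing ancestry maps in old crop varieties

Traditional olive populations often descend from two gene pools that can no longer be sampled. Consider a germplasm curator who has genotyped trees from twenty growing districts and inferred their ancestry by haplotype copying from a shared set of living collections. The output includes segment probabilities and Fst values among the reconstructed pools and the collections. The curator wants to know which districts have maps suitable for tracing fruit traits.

Such maps arise because segments from different pools preferentially match different collections. Without that preference, even highly divergent pools are confused, so Fst between pools can be nearly useless for ranking accuracy. Calculate Rst instead: average (f − g)²/[0.5(f + g)] across collections, where f and g are a collection's Fst to each pool. Districts with the smallest values deserve scrutiny, however confident their fits appear. The improvement is modest, and the evidence is slender and human-based. Verify it by fitting simulated olive mixtures without their parent collections.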